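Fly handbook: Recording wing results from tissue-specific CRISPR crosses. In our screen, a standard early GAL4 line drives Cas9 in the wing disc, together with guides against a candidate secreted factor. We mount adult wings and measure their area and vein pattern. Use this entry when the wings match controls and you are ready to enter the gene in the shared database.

1. Stain discs for the protein or quantify disabling edits while patterning is underway. Early Cas9 can leave functional cells that supply their neighbors.
2. Repeat with an independent wing driver and controls lacking guides. Even a later driver may expose a missed defect in features formed after its onset.
3. Compare loss under both drivers yourself, because results vary between labs and targets.
4. Enter "no defect detected with this driver and these guides; requirement not excluded." Only verified, timely, near-complete loss, ideally with both drivers, justifies calling the gene dispensable.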